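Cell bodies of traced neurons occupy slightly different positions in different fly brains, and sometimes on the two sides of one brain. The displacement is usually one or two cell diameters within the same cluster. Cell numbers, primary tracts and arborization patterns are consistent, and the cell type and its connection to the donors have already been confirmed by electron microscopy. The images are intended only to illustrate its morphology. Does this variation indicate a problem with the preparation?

No, this is normal variation. Fly cell bodies sit in a rind around the neuropil, attached by slender fibers, and get jostled as the brain develops. Shifts of one or two cell diameters are expected, even between the two sides of one brain. Identity rests on the tracts and arbors, which are consistent in your samples and backed by electron microscopy.

Keep the preparation as it is and choose a representative brain for the figure. Show a projection of that single brain, since averaging several would blur the cell bodies. If you like, add to the legend that soma position varies slightly within the cluster.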